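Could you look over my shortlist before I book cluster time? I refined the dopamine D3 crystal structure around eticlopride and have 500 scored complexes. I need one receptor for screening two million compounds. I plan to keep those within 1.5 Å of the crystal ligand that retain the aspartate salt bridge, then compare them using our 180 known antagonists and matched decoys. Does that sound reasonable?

Filtering on RMSD and the salt bridge can discard your best screener. You will dock into an empty pocket, and one molded around flipped eticlopride may suit other antagonists better.

Drop both filters. Keep about 25 complexes by combined docking and protein-quality score, encode their residue contacts as interaction fingerprints, and cluster hierarchically, starting at Jaccard distance 0.6. Benchmark every cluster's top scorer, singletons included, alongside the crystal for early recovery of antagonists. Unusual poses are only candidates, so confirm the winner on held-out antagonists. If the crystal wins, use it.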